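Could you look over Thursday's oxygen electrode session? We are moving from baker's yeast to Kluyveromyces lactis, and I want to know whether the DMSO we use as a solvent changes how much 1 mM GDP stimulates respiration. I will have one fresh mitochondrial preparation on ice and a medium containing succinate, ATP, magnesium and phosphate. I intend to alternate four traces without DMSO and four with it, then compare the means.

Add an untreated GDP trace at the start and report it separately. In baker's yeast, stimulation can be about 2.3-fold once, then about 1.25-fold for hours. Alternation cannot cancel that, because only one group gets the large response.

After 15–30 minutes, repeat solvent-free traces until two consecutive increments (GDP rate minus baseline) agree within your usual repeatability. Then compare conditions in balanced order, ending with another control.

The evidence comes from one laboratory's baker's yeast strain, so use those opening controls to learn whether K. lactis shows any drop.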